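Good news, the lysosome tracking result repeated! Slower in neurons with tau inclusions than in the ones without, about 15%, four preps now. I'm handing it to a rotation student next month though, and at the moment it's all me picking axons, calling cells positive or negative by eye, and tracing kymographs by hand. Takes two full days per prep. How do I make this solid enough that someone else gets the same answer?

Four preps is a good start. I'd prioritise blinding and written rules, because a 15% difference is small enough for axon choice and hand tracing to influence it.

Pick axons without viewing the tau channel, using fixed criteria such as traceable to one soma, no crossings, and a set distance from the cell body. Have a script scramble the filenames. Call inclusions separately, using an intensity and size threshold set against unseeded controls, and exclude ambiguous cells by rule. A sheet of example images helps enormously.

If these are seeded P301S transgenic neurons, some negatives may have early pathology that extraction hides, which could shrink your difference. That isn't established everywhere, so check their speeds and unextracted AT8 against unseeded cultures, and score any with extra staining separately.

Next, batch the kymographs with a Fiji macro and trace them with KymoButler, or try TrackMate if the lysosomes are well separated. Fix the definition of a pause, perhaps below 0.1 µm/s, and report anterograde speed, retrograde speed and time paused separately. If automation struggles, blinded hand tracing is fine. Write down the acquisition settings too, especially temperature and frame rate.

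Before the handover, run your four preps through the new pipeline, treating each prep as one replicate. If the effect survives, freeze the settings. Then have the student independently score about 20 coded axons you've also done, aiming for 90% agreement on tau calls and speeds within about 5%. Resolve disagreements by tightening the rules, and let their first solo prep be the real test.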